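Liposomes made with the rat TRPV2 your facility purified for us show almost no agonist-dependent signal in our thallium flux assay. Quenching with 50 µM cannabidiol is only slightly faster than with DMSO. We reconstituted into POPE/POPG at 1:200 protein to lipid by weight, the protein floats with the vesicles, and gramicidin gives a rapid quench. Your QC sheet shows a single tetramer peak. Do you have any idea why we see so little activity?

The likeliest reason is that cannabidiol alone is a weak activator of rat TRPV2. In patch recordings it gives small, slow currents but strongly sensitizes the channel to 2-APB. Try preincubating your existing liposomes with 10 to 20 µM cannabidiol for five minutes, then adding 0.3 to 1 mM fresh 2-APB shortly before the thallium. Compare vehicle, each compound alone and the pair. Run protein-free liposomes alongside, since both compounds can perturb bilayers. I would stay below 50 µM cannabidiol, which may exceed its solubility.

A fast, protein-dependent quench with the pair means the preparation works. If it stays slow, I would consider these causes in order:

- The lipids may not support opening. POPE/POPG lacks phosphoinositides, and PIP2 helps maintain TRPV2 activity in cells. Try adding 1 to 2% PI(4,5)P2, or compare soybean polar lipids. Leave out cholesterol initially, since it can inhibit TRPV2.
- Too few vesicles may contain a working channel. Your ratio gives only about one tetramer per 100 nm vesicle or fewer, before losses. A small, fast component followed by a much larger gramicidin quench points to this, so try 1:100 and 1:50.
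- Background flux may be hiding the response. If your DMSO trace is much faster than that of empty vesicles, suspect residual detergent or basal channel opening. Extra Bio-Beads changes should help the former, while a blocker such as ruthenium red should reduce the latter, provided you control for its effect on fluorescence.
- The protein may be assembled but inactive. Our tetramer peak shows assembly, flotation shows vesicle association, and gramicidin validates the readout, but none demonstrates gating. The fallback is a fresh preparation reconstituted the same day without freezing.

If you need another reconstitution, make 1:50 batches with and without PIP2 to test the first two together. Should both fail, check the same agonist stocks on TRPV2-expressing cells, and send us the traces and batch number so we can review the purification.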